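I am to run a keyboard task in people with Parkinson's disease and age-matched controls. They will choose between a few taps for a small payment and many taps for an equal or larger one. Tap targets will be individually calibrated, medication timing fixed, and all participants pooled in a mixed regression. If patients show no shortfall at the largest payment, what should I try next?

I'd be estimating one curve per group from people who may follow different rules. Behaviour that ignores the conditions can dilute, or even overturn, a pattern in behaviour that tracks them. Mice that tend to switch sides after mistakes can appear to repeat them, once their inattentive runs to one side are included.

For me, the risk is people who select the long sequence whatever it pays. In grip tasks, always-hard responders can be roughly three times as common in depressed patients as in controls, so patients seem eager for small rewards while the others' high-reward deficit disappears. I could wrongly declare motivation intact.

Those results vary across labs, and tapping in Parkinson's disease may differ, so I'll test the suspicion before altering the task. I'll plot each person's choices by payment and compare always-hard counts with Fisher's exact test. Then I'll report the same regression with and without those people. Dropping them selects on the outcome, so any deficit that emerges must be presented alongside the counts and the full-sample fit.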